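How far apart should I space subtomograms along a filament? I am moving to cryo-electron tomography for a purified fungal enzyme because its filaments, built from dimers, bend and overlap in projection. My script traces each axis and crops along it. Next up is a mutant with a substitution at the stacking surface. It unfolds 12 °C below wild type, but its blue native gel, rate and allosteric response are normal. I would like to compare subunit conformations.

Check that there is an axis to trace before choosing a spacing. With a changed stacking surface and that much lost stability, I would prepare for loose dimers. Unless catalysis requires polymerization, normal kinetics cannot exclude them, and oligomers in a gel need not be filaments in ice. Tomography involves the same freezing, so your script might average a few rare filaments and ignore everything else.

Take untilted screening images first, alongside wild type vitrified at equal concentration in the same buffer. Pick individual blobs of dimer size, with a box 1.5–2 times the dimer's long dimension, and make a second, larger pick for dimer pairs. Classify without references or helical symmetry. Repeat for any ligand once you know it does not precipitate the protein.

If dimers dominate, ordinary single-particle collection will probably serve you better than tilt series. If filaments do appear, crop about one repeat apart and keep the free particles as a separate set.

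Some interface mutants assemble well, and the imaging evidence for this warning is sparse. Mass photometry would give you a check that involves no grid.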